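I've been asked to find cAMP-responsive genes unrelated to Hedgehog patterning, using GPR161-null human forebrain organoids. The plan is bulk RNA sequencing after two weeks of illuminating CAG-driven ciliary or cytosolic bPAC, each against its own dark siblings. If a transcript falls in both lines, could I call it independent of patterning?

Clonal differences don't trouble me, since each line is its own reference. But the inference needs an overexpressed enzyme to act selectively, and excess often erases such distinctions. Damaged plant immune receptors can pass for normal when overexpressed in leaves, possibly because quantity makes up for the defect.

Here, plentiful cAMP might make up for being produced outside the cilium, though that mechanism is a guess. Ventral genes would then fall in both lines, and I'd mislabel exactly the genes I meant to exclude.

So no. Long cAMP elevation opposes ventralisation in this mutant, whether supplied by either cyclase or by forskolin. Without evidence of specificity at our dose and duration, both lit arms are dorsalising treatments. I'll stain siblings for NKX2.1, NKX2.2 and PAX6, scoring each separately, and wherever fate shifts I'll report shared hits as possible consequences of patterning.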